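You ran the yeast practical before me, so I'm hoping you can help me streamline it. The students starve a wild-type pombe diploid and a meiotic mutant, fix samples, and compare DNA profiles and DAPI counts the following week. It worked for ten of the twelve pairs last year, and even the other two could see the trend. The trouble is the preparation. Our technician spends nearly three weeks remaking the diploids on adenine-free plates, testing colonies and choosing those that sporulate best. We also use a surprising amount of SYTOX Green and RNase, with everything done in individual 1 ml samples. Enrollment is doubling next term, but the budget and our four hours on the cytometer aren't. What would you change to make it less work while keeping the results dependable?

I'd stop remaking the diploids each year. Make and test them once, then freeze plenty of single-use aliquots of the best two isolates of each at -80°C in 20 to 25% glycerol. Freeze actively growing cultures, because these diploids sporulate as nutrients run out. Each year, revive them on adenine-free medium about a week ahead and check a few colonies for sporulation, using iodine and microscopy for the wild type and the expected phenotype for the mutant. Keep the check, since nonsporulating variants can take over, and keep the haploid parents as a fallback.

Adenine selection still allows cells that express only one mating type and stall at 2C, probably through mat1 switching. Your strains work well enough for a class, but if good isolates stay hard to find, request nonswitching mat1-P and mat1-M parents (both H1Δ17) with a different drug marker linked to each allele, and select on both drugs. You'd need to cross your mutation into both.

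Grow one log-phase starter per strain for the whole class and let the pairs do the washing and starvation. That removes a source of variation as well as a lot of flasks. Also fix a large, successful time course in 70% ethanol beforehand. It keeps for months at 4°C and gives any pair whose experiment fails something to analyze.

Move the staining into 96-well plates at 200 µl, which cuts reagents fivefold per sample, so even the doubled class uses less than before. Wash roughly half a million cells per well in 50 mM sodium citrate, digest with 0.1 mg/ml RNase A for at least two hours at 37°C, and stain with 1 µM SYTOX Green. Compare this once against your current method, keeping cell numbers consistent because they affect peak position. If you lack a plate centrifuge, use the same volumes in small tubes.

The cytometer is then your tightest limit. At about two minutes per sample, four hours allows roughly 90 samples after setup. I'd group the 24 pairs into twelve teams, each running both strains at three time points chosen from last year's data, for 72 samples. Sonicate beforehand, save the settings and collect 10,000 events each. If you want a finer time course, share the time points among teams and pool the files. Every pair can still do its own DAPI counts.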